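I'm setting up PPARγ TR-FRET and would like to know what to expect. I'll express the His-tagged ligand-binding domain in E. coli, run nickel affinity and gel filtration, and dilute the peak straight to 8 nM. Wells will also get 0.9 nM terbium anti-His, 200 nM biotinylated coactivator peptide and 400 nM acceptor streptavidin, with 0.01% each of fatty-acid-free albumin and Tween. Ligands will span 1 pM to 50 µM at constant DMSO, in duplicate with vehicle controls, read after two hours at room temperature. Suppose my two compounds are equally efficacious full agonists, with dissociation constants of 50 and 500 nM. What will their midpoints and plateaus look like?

Let's put the amounts side by side, starting with whether ligand runs out. With 8 nM receptor, half occupancy consumes 4 nM ligand, so simple binding midpoints move from 50 and 500 nM to about 54 and 504 nM. We would hardly notice. The 0.9 nM antibody samples only some of the receptor, but samples it equally for both compounds. Streptavidin has enough sites to carry all 200 nM peptide, and the receptor can consume at most 4% of that peptide.

Next, we might worry about bacterial fatty acids carried through purification in the pocket. Even one per receptor gives us only about 8 nM after dilution. With roughly micromolar affinities they should largely dissociate, and our 0.01% albumin, about 1.5 µM, provides a large sink. Two hours should be ample for that exchange and for ordinary reversible ligand binding.

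What else could separate a midpoint from its dissociation constant? Agonist and coactivator favour each other's binding, which pulls the midpoint down. If we take illustrative peptide dissociation constants of 2 µM without agonist and 200 nM with it, the shift is (1 + 0.1)/(1 + 1), or roughly twofold. Equally efficacious agonists should share that shift. Binding to albumin or Tween can push the other way, depending on the compound, but both additives are dilute and nothing given suggests strong, unequal sequestration.

At the top dose of 50 µM, we are at 1,000 and 100 times the dissociation constants. Provided the compounds stay dissolved, that gives about 99.9% and 99% occupancy.

So we should expect two rising sigmoidal curves from the same vehicle baseline to essentially the same plateau. Their midpoints should be about tenfold apart, near 50 and 500 nM or modestly lower through coactivator coupling. The planned range covers both curves, and the setup should work as described.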